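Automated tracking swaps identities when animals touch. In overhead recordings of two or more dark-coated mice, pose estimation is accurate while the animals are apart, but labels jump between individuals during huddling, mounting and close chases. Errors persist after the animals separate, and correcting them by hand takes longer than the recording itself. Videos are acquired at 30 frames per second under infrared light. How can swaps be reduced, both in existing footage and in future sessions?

Most lasting swaps arise when the tracker links poses across contact, so give it independent evidence of identity. For existing footage, keep the poses, fix the animal count and retrack with motion prediction. If swaps persist, try idtracker.ai or DeepLabCut's reidentification step. Review only the frames where animals separate, swapping whole track segments, and score unresolvable huddles as group behavior.

For future sessions, give each mouse a distinct bleached or shaved back patch and train an identity model, as SLEAP allows. Check marks under infrared first, because many dyes disappear. If chases look blurred, add light, shorten exposure to about 2 ms and record at 60 frames per second.

For recordings lasting days, add RFID readers to reset identities automatically.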